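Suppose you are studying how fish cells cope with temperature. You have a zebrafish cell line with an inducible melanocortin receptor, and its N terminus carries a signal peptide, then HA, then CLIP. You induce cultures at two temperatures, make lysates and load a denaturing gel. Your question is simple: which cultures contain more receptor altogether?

Most people would reach for anti-HA, trusting denaturation to expose every tag. Yet it can miss the dominant mature, N-glycosylated form, so slower processing in the cold could masquerade as more receptor. Use anti-SNAP/CLIP instead. On that blot, include cells given tunicamycin throughout induction. The upper receptor band that vanishes is mature, and the lower one replacing it is immature. Now subtract background, sum both bands and divide by your loading control. We have little evidence on how widely anti-HA fails this way, so test the two antibodies side by side.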